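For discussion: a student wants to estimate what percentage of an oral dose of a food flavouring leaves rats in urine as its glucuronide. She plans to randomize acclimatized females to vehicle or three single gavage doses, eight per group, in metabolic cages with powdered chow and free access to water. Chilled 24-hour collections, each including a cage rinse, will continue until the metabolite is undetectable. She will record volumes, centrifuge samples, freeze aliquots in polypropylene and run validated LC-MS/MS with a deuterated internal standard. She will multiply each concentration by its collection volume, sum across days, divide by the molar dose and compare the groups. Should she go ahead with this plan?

The calculation works if the glucuronide measured comes from the dose and little is lost before analysis. Some flavourings also occur in chow or arise from normal metabolism, which would inflate apparent recovery most at the lowest dose. Her vehicle group eats the same food and would reveal such a background, so the design already provides the means to recognize and account for it.

Losses in the cage deserve attention because a deuterated standard corrects only for what happens after it is added. Faecal or urinary glucuronidase could hydrolyse the conjugate during collection, but metabolic cages separate faeces, chilling slows the enzymes and freezing protects the aliquots. An acyl glucuronide might need acidification, although nothing here indicates one, and stability is a normal part of assay validation. Powdered chow limits food being carried into the cage, while centrifugation removes stray particles.

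Urine output and composition may differ between doses, but multiplying concentration by volume removes dilution differences, and the internal standard should track ion suppression. The rinse recovers dried residue without biasing the amount, since it is part of the collection whose volume and concentration she measures. Continuing until the metabolite is undetectable also protects against missing slower excretion at high doses or a tail from enterohepatic recycling. Finally, the conjugate is heavier than its parent, but working in moles on both sides handles that, with the ratio multiplied by one hundred.

I am fairly confident she can go ahead as planned. The result will estimate the percentage of the oral dose excreted in urine as that glucuronide in female rats. It will not measure total absorption or total glucuronidation, but her question requires neither.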